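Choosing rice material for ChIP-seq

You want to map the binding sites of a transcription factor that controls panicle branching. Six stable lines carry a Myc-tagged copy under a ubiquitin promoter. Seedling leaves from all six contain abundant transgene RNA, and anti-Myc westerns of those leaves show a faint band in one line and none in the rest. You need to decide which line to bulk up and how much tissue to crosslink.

Locate the protein before committing to either. ChIP needs the factor to be present at fixation, and leaves may degrade it despite constant transcription. Scaling up the faint line could yield mostly background, while the five blank lines may be perfectly usable.

Action: Dissect young panicles at the stage when native expression peaks, growing extra positive siblings for seed. Blot them alongside leaves and matching nontransgenic samples. If panicles give a clear band, rescreen all six lines at that stage and collect chromatin from the same material. Confirm that the tagged factor complements the mutant before paying for sequencing.

If RNA is present but the blot stays blank: Incubate leaf protoplasts from the stable line with 50 µM MG132 or DMSO alone, sampling at zero, two and four hours. An MG132-dependent band suggests proteasomal turnover. Adding inhibitor to the lysis buffer cannot undo earlier losses.

Limit: Native expression is only a first guide, supported by few observations. Let your own pilot blot decide which tissue goes into the ChIP.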